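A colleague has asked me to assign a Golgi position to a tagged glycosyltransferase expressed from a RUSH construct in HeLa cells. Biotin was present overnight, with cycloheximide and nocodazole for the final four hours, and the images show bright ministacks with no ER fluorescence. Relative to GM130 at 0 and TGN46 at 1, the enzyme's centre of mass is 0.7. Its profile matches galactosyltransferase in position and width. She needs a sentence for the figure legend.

A hasty assignment would call a protein trans-Golgi when it was really divided between the cis face and the trans-Golgi network. That can happen roughly half an hour after biotin, while the ER is still supplying the stack. The centre of mass weights each position by its share of signal, so two pools read as one in between.

Here, though, release began the previous day, synthesis has been blocked for hours and the ER is empty. There is no incoming wave to pull the average backwards. The profile is also no broader than that of the trans marker, as I would expect for a single resident pool. I have no reason to request a longer chase, electron microscopy or a furin reporter.

I will calculate the position in each ministack as usual and report the mean and spread. Labs have had mixed results with this kind of mapping, so I will check as I go that individual stacks resemble the average. The legend can read, "The enzyme localises to the trans-Golgi, coinciding with galactosyltransferase."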